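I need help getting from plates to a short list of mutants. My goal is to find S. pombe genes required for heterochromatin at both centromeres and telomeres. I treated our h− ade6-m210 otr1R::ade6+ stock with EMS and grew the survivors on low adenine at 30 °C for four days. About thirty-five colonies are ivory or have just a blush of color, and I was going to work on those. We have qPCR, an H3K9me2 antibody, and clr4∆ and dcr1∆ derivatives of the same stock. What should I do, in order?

Those thirty-five are the right colonies to start with. Going for the least colored ones causes trouble in ade6-DN/N strains, where cells with no H3K9 methylation still form pink colonies and would be passed over. Your stock is ade6-m210, in which such cells have little or no color, so you can follow the ordinary route.

1. Grow your parent, clr4∆ and dcr1∆ on the screening medium for four days at 30 °C. Colony shade is a qualitative measure and labs report mixed results, so see for yourself that your clr4∆ is as pale as expected.

2. Pick the ivory and blush colonies and streak them to singles next to those controls. Keep the ones that still resemble clr4∆.

3. Test growth on rich medium at your normal temperature and at a raised one. Move very slow or temperature-sensitive isolates to the back of the queue, since chaperone mutants behave that way and are hard to tell apart by color in your background. Do not favor strong growth without adenine, because they do better than clr4∆ there.

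4. Measure the reporter transcript by RT-qPCR, comparing each isolate with the parent and clr4∆. This weeds out colonies that are pale because they cannot make pigment while the reporter remains silent.

5. Measure tlh in the same RNA. It rises sharply when heterochromatin fails generally, but stays largely silent in RNAi and chaperone mutants. For your goal, advance the isolates with high tlh.

6. Perform H3K9me2 ChIP at native dg repeats and tlh, normalizing to act1. You want background signal at both. RNAi mutants, like your dcr1∆ control, should keep roughly 30–55% of the wild-type dg signal and retain the mark at tlh. ChIP at the reporter cannot separate these classes, because both lose the mark there.

The isolates that match clr4∆ in the last two steps are your short list. Color only enriches for them, so you cannot yet predict how many will pass.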